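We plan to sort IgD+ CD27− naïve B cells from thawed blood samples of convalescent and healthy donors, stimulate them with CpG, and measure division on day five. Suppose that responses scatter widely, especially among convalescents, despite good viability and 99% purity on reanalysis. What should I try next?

That purity figure is circular, since the same markers select the cells and certify them. Anything they misclassify passes twice, and its varying abundance can look like varying behaviour. Memory cells respond strongly to CpG, so a hidden few could make some donors' naïve cells seem hyperresponsive.

It is only a possibility, as reports conflict. Computational CITE-seq gating, using sequenced antibody tags, can admit about 30% non-naïve cells (including memory cells), varying with disease. Sparse data on real sorts from healthy adults suggest about 95% unmutated cells, an unexplained difference.

My next move would be to sequence receptors from each donor's unstimulated fraction, count mutations per sequence, and compare contamination with both group and response. Only demonstrated contamination would justify trying CD20, CD21 and CD24 gates. They sacrifice cells, are untested beyond computation and do not break the link with disease, so I would repeat the receptor comparison afterwards.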